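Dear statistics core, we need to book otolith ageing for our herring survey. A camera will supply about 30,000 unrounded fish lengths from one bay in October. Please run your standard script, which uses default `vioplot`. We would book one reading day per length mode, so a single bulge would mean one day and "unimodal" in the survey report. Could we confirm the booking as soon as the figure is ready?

That would make the booking depend on the number of peaks that survive smoothing, which can fuse close neighbours. Two year classes with overlapping lengths might appear as one, leaving you with half the reading time you need.

Default `vioplot` can miss equal groups about 2.5 within-group standard deviations apart even among 30,000 values, probably because it oversmooths. We therefore couldn't write "unimodal" from that figure alone.

Send us the individual lengths. We will add `diptest::dip.test`, `DataVisualizations::MDplot` and a fine histogram. If the p-value is small and the plots show two peaks, book two days. If they find nothing, book one, and report "no evidence of multimodality".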